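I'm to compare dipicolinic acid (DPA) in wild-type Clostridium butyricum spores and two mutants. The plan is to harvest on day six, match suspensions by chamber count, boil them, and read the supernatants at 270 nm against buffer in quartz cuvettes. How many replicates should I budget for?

First, my blank contains nothing biological. Whatever else a sample contributes at the measuring wavelength gets credited to the target, however often I repeat the reading. In mouse brain imaging, blood's changing absorption can pass for neural activity, so people also image animals with a calcium-blind fluorescent protein.

Here, stray absorbers would inflate DPA and could hide its loss. Nearly DPA-free C. difficile spores can give high A270 even unboiled. For my species that's only a suspicion, but matching boiled readings won't prove normal content.

I'll budget three independent preparations per strain and split each, boiling half and holding half at 37°C for an hour. I'll subtract each preparation's own unboiled reading, then confirm DPA in both supernatants by terbium fluorescence.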